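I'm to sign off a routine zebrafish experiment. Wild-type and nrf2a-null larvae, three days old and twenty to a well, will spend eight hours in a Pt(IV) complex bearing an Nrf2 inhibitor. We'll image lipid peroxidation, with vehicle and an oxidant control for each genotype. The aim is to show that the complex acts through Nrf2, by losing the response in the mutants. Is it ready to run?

What else does this mutation change? The compound is inactive until the animal reduces it, and the missing gene helps to supply reductants. Whenever one deletion touches both a drug's target and the chemistry that switches the drug on, a response can vanish for either reason, and the images will look the same.

Here, reduction frees both the inhibitor and active platinum(II). In mammalian cells, losing Nrf2 can lower cystine import, and blocking that import can slow Pt(IV) reduction. If larvae behave likewise, my mutants will get less of both payloads, and I could credit Nrf2 with damage done by platinum. Results are mixed even in cultured cells, so in fish this is a suspicion to check.

The oxidant control only tells me that the signal can still rise. A high mutant baseline fits either story. Could I just assay glutathione? No, because protein cysteines may do the reducing, so neither a low nor a normal value would decide it.

It isn't ready, then. I'll add free cisplatin, which bypasses activation, along with free inhibitor and the pair together, at matched doses in both genotypes. I'll also collect washed larvae at two, four and eight hours, measuring total platinum for uptake, and intact complex and freed inhibitor by LC-MS for release. Only if both are comparable will I read an unresponsive mutant as support for Nrf2 dependence.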